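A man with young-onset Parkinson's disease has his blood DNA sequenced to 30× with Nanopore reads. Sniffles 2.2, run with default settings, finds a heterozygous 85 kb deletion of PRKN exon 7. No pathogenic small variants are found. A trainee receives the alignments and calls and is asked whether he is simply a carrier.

**1. What can the trainee conclude so far?**

The genotype is undetermined until depth has been checked. Sniffles can report this deletion yet reject a larger one on the opposite chromosome. For deletions over 50 kb, its ceiling for central divided by flanking depth is about 0.66, which uneven coverage can push a real heterozygous loss above.

**2. How should she search for a second variant?**

She should plot depth over PRKN and several flanking megabases, choosing bin width from the noise in normal regions. Ratios to the diploid baseline near 0.5, 1.5 and 2 suggest deletion, duplication and triplication. Rerunning with `--long-del-coverage 1.5 --long-dup-coverage 1.1` can recover a lost deletion, although new calls need depth and junction support. Two variants must be phased, with reads or optical mapping, before she reports compound heterozygosity.

**3. Suppose the rerun adds nothing, but exons 2 and 3 lie on a broad 45× plateau. Can she report him as a carrier?**

No. Copy number there is 2 × 45/30 = 3, suggesting a duplication. Large gains can escape both relaxed filters and realignment, so she must assess them by depth or optical mapping.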